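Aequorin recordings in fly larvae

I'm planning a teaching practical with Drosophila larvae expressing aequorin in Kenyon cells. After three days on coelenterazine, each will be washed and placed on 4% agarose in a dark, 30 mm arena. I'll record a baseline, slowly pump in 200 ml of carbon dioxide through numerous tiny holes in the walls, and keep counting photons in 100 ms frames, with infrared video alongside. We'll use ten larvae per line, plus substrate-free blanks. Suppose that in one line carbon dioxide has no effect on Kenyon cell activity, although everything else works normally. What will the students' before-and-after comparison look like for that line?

Aequorin is easiest to interpret in stationary cells with stable pH and an ample store of charged reporter, so it is worth asking how far a crawling, gassed larva departs from that.

Your 200 ml is many times the arena's volume, so it could lower oxygen and acidify the tissue. However, charged aequorin already holds the oxygen it needs as a bound peroxide, and only its slow recharging requires more. After three days of loading, resting activity should use little of that store over a few minutes. Aequorin is also fairly tolerant of modest pH changes. Prolonged exposure might dim it somewhat, but is unlikely to produce a convincing rise.

The larva also moves, and will probably slow or stop as carbon dioxide accumulates. It is translucent and stays on a flat surface, so with the detector covering the arena, posture should change the counts only modestly compared with a real response of severalfold or more.

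Finally, the delivery could itself be a stimulus, since a puff of gas might excite neurons mechanically, and substrate-free blanks would not reveal that. Slow pumping through many tiny holes makes the flow at the agarose gentle, so I would not expect much from it. A matched delivery of air would demonstrate this to the students.

For that line, expect about the same photon rate before and after, with no consistent increase timed to the gas. Loaded larvae should read above the blanks and show occasional spontaneous bursts in both periods, so some individuals will go up and others down. The video may show clear slowing even though the light shows no response. Have the students sum the sparse 100 ms frames into bins of a few seconds and compare equal windows just before and after delivery.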